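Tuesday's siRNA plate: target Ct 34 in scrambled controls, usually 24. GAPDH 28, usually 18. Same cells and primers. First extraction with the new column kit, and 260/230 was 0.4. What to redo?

Redo the RNA cleanup, then the reverse transcription and qPCR. You probably don't need to repeat the transfection yet. Both genes moved by ten cycles, which points to a general sample problem, and a 260/230 of 0.4 suggests guanidine carryover inhibiting the enzymes. Very low yield also gives that ratio and is the next suspect.

To tell them apart, measure the RNA by Qubit if you can, and run GAPDH on neat and 1:10 cDNA alongside an old good cDNA. Clean template comes up about 3.3 cycles later on dilution, so a smaller or reversed shift means PCR inhibition. A normal shift leaves low input or failed reverse transcription. Spiking some suspect RNA into a reverse transcription of good RNA, with good RNA alone as the control, tests that step.

If there is enough RNA, clean it on a fresh column or ethanol precipitate it with two 75% ethanol washes. Check that ethanol was added to the new kit's wash concentrates and at the binding step, as omitting it loses the RNA. Add an extra wash and a two minute dry spin in a fresh tube.

If little RNA survived, repeat the transfection, and compare both kits on spare cells first. Don't use Tuesday's knockdown values, even though the delta Ct looks normal.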